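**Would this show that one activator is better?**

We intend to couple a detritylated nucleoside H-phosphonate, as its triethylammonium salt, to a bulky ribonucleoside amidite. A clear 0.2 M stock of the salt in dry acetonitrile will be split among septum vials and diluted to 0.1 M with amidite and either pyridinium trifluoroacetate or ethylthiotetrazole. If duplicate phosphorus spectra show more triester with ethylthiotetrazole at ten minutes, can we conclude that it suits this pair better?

**Best answer**

You are comparing promoters on an intermediate that has missed its customary pretreatment. That can mislead when the pretreatment is also what gets the material dissolved, because conversion then reflects how much is available to react. Some triethylammonium H-phosphonates hardly enter acetonitrile until they have seen dichloroacetic acid and pyridine, and screening activators on them misses the real limitation.

That explanation requires undissolved substrate, however, and your stock is clear at twice the reaction concentration. Every vial starts with the same amount in solution.

So yes, read the result in the ordinary way. Ethylthiotetrazole would be the better of the two at those loadings and that time. Use it on the salt as it is, and continue to oxidation.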